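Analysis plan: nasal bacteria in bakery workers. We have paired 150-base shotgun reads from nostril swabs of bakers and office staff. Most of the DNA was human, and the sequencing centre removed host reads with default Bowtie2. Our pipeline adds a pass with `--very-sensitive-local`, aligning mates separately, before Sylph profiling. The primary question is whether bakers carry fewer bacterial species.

Rare species count fully towards richness while contributing almost nothing to abundance. Our second pass could therefore remove about two-thirds of detected species, even from cleaned reads, while Bray-Curtis dissimilarity stays small. We will measure its effect on the swabs themselves.

We will keep the input under controlled access and filter it against T2-CHM13's full human assembly, T2T-CHM13, in two ways: default end-to-end, and very-sensitive-local with mates unpaired. Only pairs with both mates surviving will be retained. After identical profiling, we will calculate each swab's loss as 1 − (sensitive count / default count) and compare Shannon diversity and evenness.

The occupational comparison will be reported under both filters, and called robust only if it holds under each. Neither count will be treated as the truth, because short local matches may remove bacterial reads, while leftover human reads may create false species. For important lost species, we will align discarded reads to the bacterial and human genomes to see which fits better. The sensitive version will be deposited.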